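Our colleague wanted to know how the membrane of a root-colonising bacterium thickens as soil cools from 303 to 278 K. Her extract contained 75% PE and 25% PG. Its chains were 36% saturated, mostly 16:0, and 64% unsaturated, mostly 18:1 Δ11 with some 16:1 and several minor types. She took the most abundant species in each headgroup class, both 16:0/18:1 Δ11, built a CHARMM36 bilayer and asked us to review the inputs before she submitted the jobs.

Both chosen lipids carry one palmitoyl chain, so the model is 50% saturated while the extract is 36%. It also lacks the variety of chain lengths and kink positions that hinders packing. Her cold runs could therefore thicken or gel artificially.

She should first restore the saturated fraction, calculated as Σxᵢnᵢ/ΣxᵢNᵢ, where xᵢ is a lipid's mole fraction, nᵢ its saturated chains and Nᵢ all its chains. That requires some lipids with no saturated tail. She should then replace Δ11 with oleoyl, 18:1 Δ9, whose more central kink can offset the lost variety. A mixture of 72% POPE, 3% DOPE and 25% DOPG does both and preserves her headgroups.

Evidence for the substitution is mixed across laboratories, so she should compare area, thickness and trans dihedral fraction with a full-composition simulation at several temperatures, using microsecond replicates at 278 K. Values and slopes should agree, and a bend at the cold end signals ordering. For permeability, compressibility or lipid sorting, she should use the full composition.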